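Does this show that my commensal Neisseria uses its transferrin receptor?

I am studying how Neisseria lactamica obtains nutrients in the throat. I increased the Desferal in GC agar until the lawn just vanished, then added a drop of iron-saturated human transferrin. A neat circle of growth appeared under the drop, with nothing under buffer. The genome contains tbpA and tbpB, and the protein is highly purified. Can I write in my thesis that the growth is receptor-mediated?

Not yet. You have shown that the drop supplies usable iron. Empty agar elsewhere only shows that the medium's iron is unavailable. Within the drop, even purified transferrin can feed bacteria without a receptor, probably by releasing a little iron.

Obtain a tbpA-null derivative of your strain and plate it and the parent across several Desferal concentrations, extending upward from your present one. Hold the inoculum and protein dose constant, and include buffer and non-host transferrin spots. You can call growth receptor-dependent wherever the parent remains vigorous and the mutant fails. Work comfortably inside that interval and bring the mutant along each time. Until then, write that transferrin supports growth and that the route is unverified.

For Moraxella catarrhalis on brain heart infusion agar, a rough guide is 30–50 µg/ml. That rests on visual scoring in one background, so your species and agar need their own titration, as would lactoferrin.

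If you later examine other genes, use both ends of your interval. The harshest plates can make a merely helpful gene seem indispensable.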